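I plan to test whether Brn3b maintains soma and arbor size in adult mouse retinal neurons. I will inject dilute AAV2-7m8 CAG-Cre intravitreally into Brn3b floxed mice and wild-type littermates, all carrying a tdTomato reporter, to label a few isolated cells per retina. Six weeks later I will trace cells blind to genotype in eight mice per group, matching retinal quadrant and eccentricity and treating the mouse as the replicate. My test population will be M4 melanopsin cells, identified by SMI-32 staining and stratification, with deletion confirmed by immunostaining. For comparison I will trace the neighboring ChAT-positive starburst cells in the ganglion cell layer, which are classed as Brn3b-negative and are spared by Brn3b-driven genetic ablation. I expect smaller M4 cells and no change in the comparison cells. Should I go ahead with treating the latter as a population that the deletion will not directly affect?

Deleting Brn3b can only act directly on a cell that uses the gene, so what matters is how much that negative classification means. If these were ganglion cells called negative from faint staining, I would worry, because a little transcription factor can be enough to maintain its targets. Surviving ablation would not fully settle it either, since weak expression might never trigger killing. But starbursts are amacrine cells, and retinal Brn3b belongs to the ganglion cell program. Their identity agrees with both observations, and any brief expression in a precursor would have ended long before my adult injection.

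Their position in the ganglion cell layer could invite misidentification, but ChAT staining and the thin, radially symmetric arbor separate them clearly from large SMI-32-positive M4 cells. Tracing by tdTomato also means that the starbursts I measure will have seen Cre themselves.

The amount of virus matters in another way. Once both alleles have recombined, extra Cre cannot deepen the deletion, while six weeks of strong CAG-driven expression could stress a cell and shrink it. However, the wild-type littermates receive the same virus for the same time, so that should not appear as a genotype effect. At the dilute end, the reporter could recombine without both Brn3b alleles being lost. That would weaken the M4 result, and my immunostaining already covers it.

Could starbursts change because their neighbors do? They contact ganglion cells, so widespread deletion might plausibly remodel them. With only a few isolated cells transduced per retina, nearly all of each starburst's partners should remain normal, and any such effect would be indirect anyway. Regional differences in size are handled by matching quadrant and eccentricity, while blind tracing and counting mice as replicates protect against my expectations and against one unusual retina.

I am confident that the deletion has no plausible direct route to these cells, whether or not the M4 cells turn out to shrink. I will go ahead with the starbursts as my comparison population, as planned.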